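A tuft of stained bristles can stand on cultured mouse inner-ear tissue with no cell beneath it. The drug cisplatin sometimes destroys a sensory cell's body and spares this bundle, so counting bundles overstates survival. Whenever a marker can exist without its owner, the owner needs a separate test.

Use that idea on this problem.

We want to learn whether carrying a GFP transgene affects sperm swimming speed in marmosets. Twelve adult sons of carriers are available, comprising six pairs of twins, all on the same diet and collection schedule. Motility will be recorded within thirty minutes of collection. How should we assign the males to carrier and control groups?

Sorting by sperm fluorescence would also rely on a separable marker.

| Part | Inner ear | Marmoset |
|---|---|---|
| Seen | Bundle | Glowing sperm |
| Assumed | Intact cell | Inherited gene |
| Alternative | Remnant | Possibly protein from a twin's immune cells |
| Overcounted | Survivors | Carriers |

The mechanisms differ, and the marmoset one is unproven. Still, limited evidence shows that a carrier's non-transgenic twin can have many fluorescent sperm. Misplacing him would blur any difference between groups.

Closer imaging exposes an orphaned bundle, but careful gating does not remove this signal. Assign groups by PCR on sperm and on skin fibroblasts, first depleting blood cells by freezing, thawing and reculturing for at least five days. Carriers must be positive in both and controls negative in both. Retest disagreements with purified sperm.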